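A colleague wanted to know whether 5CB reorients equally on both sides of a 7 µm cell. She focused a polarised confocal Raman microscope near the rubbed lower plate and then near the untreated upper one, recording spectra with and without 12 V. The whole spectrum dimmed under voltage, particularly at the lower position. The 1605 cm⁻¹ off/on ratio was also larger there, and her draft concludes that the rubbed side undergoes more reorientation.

The dimming of the whole spectrum is the clue. Switching changes the refractive index and disturbs the focus differently at each depth, so her gap could be mostly optical, however well rubbing seems to explain it. She should divide the 1605 cm⁻¹ area by the polarisation-insensitive 625 cm⁻¹ area within each spectrum, then divide the field-off quotient by the field-on quotient. Both bands share a sampled volume, so the collection change cancels. Her conclusion stands only if the two positions still differ beyond the uncertainty, including the reference band's noise.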